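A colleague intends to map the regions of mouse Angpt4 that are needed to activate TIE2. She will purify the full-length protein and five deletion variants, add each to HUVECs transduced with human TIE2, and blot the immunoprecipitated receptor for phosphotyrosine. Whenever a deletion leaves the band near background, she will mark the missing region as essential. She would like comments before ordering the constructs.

The map depends on distinguishing active from inactive variants, and this blot leaves little room to do so. Even intact mouse Angpt4 reads low on it while measurably activating TIE2 at cell-cell junctions. A working variant could therefore look dead, and a dispensable region would be marked essential.

She should score the constructs at junctions. Confluent cells should receive 500 ng/ml protein for an hour, with full-length Angpt4, ANGPT1 and no-ligand wells in every run. After staining for phospho-Tyr992 and total TIE2, she should take confocal images and outline a few hundred junctions per condition from randomly picked cells across repeats. Each construct's score is its phosphorylated-to-total ratio relative to the no-ligand wells.

This detects the intact protein's activity, but the variants are untested, and a poor preparation could mimic a lost function. Any variant that stays negative should also be tried for lumen enlargement in HUVEC spheroids in fibrin without aprotinin. I recommend ordering the constructs and building the map on the junctional ratio.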